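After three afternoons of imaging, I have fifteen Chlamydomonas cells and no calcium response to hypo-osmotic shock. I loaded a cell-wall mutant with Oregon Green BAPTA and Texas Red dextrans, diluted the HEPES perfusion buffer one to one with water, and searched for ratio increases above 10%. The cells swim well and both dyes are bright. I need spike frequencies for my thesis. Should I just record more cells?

Change to a walled wild type before recording more. Losing the wall does not make this alga generally more osmosensitive, and such mutants can remain flat even in near-pure water. Your dilution is also too gentle, and your cutoff sits above the typical 6% spike.

1. Rest the loaded cells for two hours and pick motile ones.
2. Perfuse 5 mM HEPES (pH 7.4), 1 mM KCl and about 300 µM free Ca²⁺ at 3 ml/min.
3. Filming at 3-5 frames per second, change abruptly to deionized water plus 50 µM CaCl₂.
4. Lightly smooth the green/red ratio and divide it by an asymmetric least squares baseline. Count excursions above 1.03 lasting at least two frames, checking resting traces for false hits.

Upwards of half the cells should respond, with roughly four brief spikes in the first minute.

Run your mutant alongside, since the link to the wall is not firmly established. If it stays silent, test its dye with 120 mM NaCl, to which such cells can respond better than walled ones. Even then, zero out of fifteen would allow up to about 3/15, or 20%, to be responsive.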